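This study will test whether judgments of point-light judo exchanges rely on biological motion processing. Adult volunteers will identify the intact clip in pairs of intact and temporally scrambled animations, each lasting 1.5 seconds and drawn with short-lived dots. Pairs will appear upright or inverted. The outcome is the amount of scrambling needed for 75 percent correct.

Shifting limbs as units is the natural first choice, but it yields similar thresholds across orientations, perhaps because the figures remain humanlike. It will serve only as our control.

The primary condition will desynchronize joints inside limbs. Three offsets, drawn within ±kS/2 for duration S and strength k, will be reused in all three displayed limbs, randomly reordered across each limb's joints. We will fit thresholds on k separately by orientation and calculate individual inverted-to-upright ratios, anticipating roughly two, against one for the control. Because generality is uncertain, both conditions will be piloted.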